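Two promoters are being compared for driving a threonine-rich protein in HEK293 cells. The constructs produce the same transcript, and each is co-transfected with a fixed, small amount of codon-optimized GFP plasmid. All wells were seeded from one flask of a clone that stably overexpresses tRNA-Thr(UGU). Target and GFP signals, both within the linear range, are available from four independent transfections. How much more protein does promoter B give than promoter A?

Begin with what produces each signal. In a given well, let k combine plasmid delivery and the amount of sample measured. Let p be promoter strength and s be tRNA supply. The target signal is then T = k × p × f(s), and the GFP signal is G = k × g(s), where f and g describe how each output depends on that supply.

Division removes k, leaving T/G = p × f(s)/g(s).

Trouble arises when s differs between the conditions being compared. Extra tRNA-Thr(UGU) can raise optimized GFP in HEK293 cells despite its near lack of matching codons. In a tRNA titration, the growing denominator would conceal part of the target's gain, so total protein would be the proper reference.

Here, every well comes from the same clone and flask, so s is shared. Whatever benefit GFP receives, it receives with both promoters, and f(s)/g(s) cancels:

p(B)/p(A) = [T(B)/G(B)] / [T(A)/G(A)].

Ordinary GFP normalization is therefore right. Calculate this ratio for each transfection, and report the geometric mean and spread of the four values.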